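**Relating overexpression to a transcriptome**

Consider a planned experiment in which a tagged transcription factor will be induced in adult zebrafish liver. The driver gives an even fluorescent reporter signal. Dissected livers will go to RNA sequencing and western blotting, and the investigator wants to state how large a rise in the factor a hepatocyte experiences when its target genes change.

Both assays pool cells, so neither shows how the factor is shared among them. Nor does the reporter. In adult female Drosophila fat body, a driver that expresses GFP throughout the tissue yields strong nuclear accumulation of activated AOP in around a quarter of cells. In fish liver, comparable unevenness is a possibility to check.

Immunostain the factor in several induced and uninduced fish matched to the sequenced animals. Select cells by DAPI, compare their intensity distributions, and estimate the responding fraction, f, at several thresholds.

If the distribution moves as a whole, use the blot ratio, B, as the approximate per-cell increase.

If only part moves and the remainder stays at baseline, try R = 1 + (B − 1)/f for the responders, assuming similar cell sizes and baselines. Retain R only when their whole-cell intensities, relative to uninduced cells, bear it out. In this second case, present the sequencing and blot ratios as liver averages, accompanied by f and the intensity distribution.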